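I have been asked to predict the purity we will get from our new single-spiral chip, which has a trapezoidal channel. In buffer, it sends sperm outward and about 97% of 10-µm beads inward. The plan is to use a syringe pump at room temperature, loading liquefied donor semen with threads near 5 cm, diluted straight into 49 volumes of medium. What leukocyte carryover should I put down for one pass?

It would be easy to write 3%, but that number belongs to a clean liquid, and nothing in this plan removes the material that makes the sample stringy. I would be assuming that it thins out evenly. If it persists as small soft masses, the flow may sort those too, and they may compete with particles for the same position.

Which particles would lose? I can't derive that, but I know what happens in a double spiral. With viscous semen at this dilution, the large beads shift outward and most leave with the sperm, which stay where they belong. Gel accumulating at the inner wall is probably responsible. Ours is a single spiral, so this is only a suspicion for our chip. Still, I could be promising 3% and delivering 80% or more, with a healthy sperm yield to reassure everyone.

I'll report that the first pass may remove very little. I also won't extrapolate from it, because in the double spiral one or two passes are spent conditioning the fluid before real purification starts.

To settle it, I'll spike 50 mL of diluted sample with fluorescent 10-µm beads and run four passes at the washed-cell flow rate, reloading the outer output and discarding the inner. I'll count beads and sperm each time and multiply the separate carryover fractions. If our chip behaves similarly, images should show the beads moving back inward on later passes, and I'll confirm with real leukocytes. If they stay out, I'll dilute further or prewash.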